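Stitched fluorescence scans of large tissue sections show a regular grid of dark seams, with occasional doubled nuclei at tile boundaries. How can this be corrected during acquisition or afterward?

The dark grid is almost certainly uneven illumination (vignetting), while the doubled nuclei come from tile misregistration. Both can usually be fixed if you kept the raw, overlapping tiles.

For existing scans, work in this order:

- Flat-field each channel before stitching. BaSiC in Fiji can estimate the shading from the tiles themselves.
- Restitch with Grid/Collection Stitching, BigStitcher or ASHLAR, computing positions from the overlaps. Register on DAPI and apply those positions to every channel.
- Fuse with linear blending to smooth the remaining joins.

For new scans:

- Use 10 to 15% overlap, or 20% for sparse tissue, and a focus map.
- Record a dark frame and a flat-field reference for each channel and objective, using the median of several fields of a uniform fluorescent slide.
- Align the illumination, and crop to the central sensor area if the edges remain dim.
- Recalibrate pixel size and camera rotation, especially if nuclei are always doubled by the same offset.

Try a 3 by 3 scan first. If dark seams survive correction, take a single image centered on an old seam. A stripe there means the overlaps were bleached, so reduce excitation and use an antifade mountant. Doubling that persists only at tile corners suggests lens distortion, which cropping also reduces.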